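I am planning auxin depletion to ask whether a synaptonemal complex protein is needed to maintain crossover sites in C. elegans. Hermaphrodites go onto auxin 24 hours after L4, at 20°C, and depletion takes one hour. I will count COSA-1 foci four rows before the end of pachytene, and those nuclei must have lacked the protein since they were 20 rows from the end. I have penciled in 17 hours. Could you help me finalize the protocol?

Allow about 25 hours, calculated from the speed in each region your nuclei cross. One row per hour is an average from meiotic entry onward. Nuclei leave the transition zone at about 1.2 rows per hour, then slow to 0.79 in mid-pachytene and 0.57 in late pachytene. With 17 hours, your scored nuclei would lose the protein only 13 or 14 rows from the end, having kept it through most of mid-pachytene.

1. Count positions backward from the end of pachytene, where rows narrow to two nuclei. Your path runs from row 20 to row 4.
2. Split it at row 12, where late pachytene begins, and divide each length by its rate. The first eight rows take 8 ÷ 0.79, or about 10 hours. The next eight take 8 ÷ 0.57, or about 14.
3. Add your one-hour depletion lag to reach 25 hours.
4. Check the speeds in your strain. They come from small samples in one background without auxin, and the last few rows are extrapolated. Using Dendra2-tagged H2B, convert about three rows with 405 nm light, centered on row 20 in some animals and row 12 in others. Recover the worms under your treatment conditions and image about ten hours later. Divide the movement of each band's center by the elapsed time, using at least five gonads per region and biological replicates. EdU spreads too widely by this stage to substitute well.
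5. Recalculate with your own rates, especially if depletion affects progression or ovulation. If you cannot calibrate, dissect at 22, 25 and 28 hours.
6. Count pachytene rows in age-matched gonads at both treatment onset and dissection. Pachytene lengthens from around 40 rows to around 60 over this interval, so assign stages and report fractional positions using both lengths.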